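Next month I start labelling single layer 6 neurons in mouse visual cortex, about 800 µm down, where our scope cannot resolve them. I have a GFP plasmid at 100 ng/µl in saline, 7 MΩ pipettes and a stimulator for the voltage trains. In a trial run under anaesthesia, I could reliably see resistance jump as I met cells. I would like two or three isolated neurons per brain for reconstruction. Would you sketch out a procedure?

The most important step is to remake your plasmid mix in internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. Include fluorescent dye and filter it. Saline will keep giving you those resistance jumps, but you may well recover no green cells.

1. Enter at about 150 mbar, then reduce to 15 mbar at depth.
2. Move 2 µm per second until successive steps bring resistance 8–10% over baseline. Go no further, and release the pressure without suction.
3. Listen for 1–2 minutes. Probe quiet cells with single pulses (2–5 ms, 10–200 nA), and move on if they never spike.
4. Apply roughly −12 V at 50 Hz for one second, with 0.5–2 ms pulses. Reduce the voltage if you later find clusters.
5. Log sites at least 200 µm apart, and perfuse 4–7 days later.

Expect around two cells from a dozen penetrations. Support for the solution choice is still narrow, so examine your first two or three brains before scaling up.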